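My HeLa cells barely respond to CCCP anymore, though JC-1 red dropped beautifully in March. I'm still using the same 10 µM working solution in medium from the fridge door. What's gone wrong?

Your CCCP working solution has most likely gone off. Dilute CCCP isn't dependable after long storage in medium, where it can degrade or be lost to the plastic. Discard it and dilute a 10 to 50 mM DMSO stock into warm medium just before use. Keep that stock in single-use aliquots at -20°C, protected from light.

To confirm, run vehicle, the old solution, and fresh CCCP at 10 and 50 µM side by side for 15 to 30 minutes at 37°C, with matched DMSO. If fresh 10 µM works, you're done. Otherwise, check these in order:

1. If only 50 µM works, serum may be binding the CCCP, especially if you've changed lot or percentage. Treat in serum-free medium or use the higher dose.
2. If neither works, the DMSO stock may be bad too. Make it from new powder, or borrow FCCP and try 1 to 5 µM.
3. If red persists even then, look for JC-1 precipitate under the microscope. Prepare fresh dye at about 2 µM, and recheck compensation if you use flow cytometry.
4. If vehicle cells are already low in red, there is little signal to lose. Replace the dye, test for mycoplasma and thaw an earlier passage.

Keep CCCP present during staining, washing and reading, because its effect reverses on washout.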